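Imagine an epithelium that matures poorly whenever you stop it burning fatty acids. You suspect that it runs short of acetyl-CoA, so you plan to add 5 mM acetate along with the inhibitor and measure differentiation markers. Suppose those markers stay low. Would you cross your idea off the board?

Consider what acetate does unaccompanied. In mouse airway cultures, that dose lowers those markers even after pH adjustment. If feedback on fat oxidation is responsible, your remedy partly imitates your inhibitor.

Laboratories get differing results, so compare acetate alone with matched vehicle before measuring metabolites, and try less if it suppresses differentiation. Then approach from the other side by blocking cytosolic acetyl-CoA production, which can reduce ciliation. Believe a negative there only once you have verified depletion and tried knockdown or the ATP citrate lyase inhibitor BMS-303141. For today, your idea stays on the board.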